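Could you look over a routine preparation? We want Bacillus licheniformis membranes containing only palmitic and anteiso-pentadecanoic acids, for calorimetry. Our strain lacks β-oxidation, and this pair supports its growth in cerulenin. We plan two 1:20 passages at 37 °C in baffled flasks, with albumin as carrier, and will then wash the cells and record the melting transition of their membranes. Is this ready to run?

Your schedule relies on growth to thin out something that the cells know how to make. Such counting covers only the molecules present at the start. If production carries on even slowly, more will remain than the count allows.

For you, the count gives 0.25% native chains, and that is a best case. Any excess would contribute to a melting curve that you would attribute to just two fatty acids. In B. subtilis in heavy-water minimal medium, clearance and adaptation can take five to eight 1:20 passages, possibly because some synthesis persists while the cells adjust. That explanation is untested, and for your species the delay is only a suspicion.

You can settle it before booking the calorimeter. Make enough medium for eight passages, adding fresh cerulenin at each inoculation. At every passage, run fatty acid methyl esters on GC/MS and follow chains you haven't supplied, such as the iso-branched ones. Keep a parallel flask with cerulenin but no fatty acids, in which growth means the block has failed. Harvest when native chains fall below your tolerance, and analyze that harvest too.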